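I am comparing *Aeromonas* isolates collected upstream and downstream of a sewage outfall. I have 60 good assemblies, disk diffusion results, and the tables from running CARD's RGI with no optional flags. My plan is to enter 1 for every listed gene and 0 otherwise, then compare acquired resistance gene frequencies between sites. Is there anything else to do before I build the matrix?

Yes, verify the zeros. Your tables contain only Perfect and Strict hits. Everything below a gene's bitscore cutoff is called Loose and left out, and some cutoffs leave almost no room for variation. In *Flavobacterium psychrophilum*, for instance, floR can be full length and 99% identical yet still be excluded. If a variant like that dominates one site, you could erase a real difference or create a false one.

I would build the matrix this way.

1. Redo every run with `rgi main --include_loose`. This matters most. Do not rely on `--include_nudge`, which upgrades hits at 95% identity or above even when they are fragments.
2. Apply one filter to all protein homolog hits, including Strict ones, which can have poor identity. Try a minimum of 80% identity with 80–120% of reference length, and verify that most of the reference aligns.
3. Rank hits by identity. Expect many distant matches, and see whether your threshold falls in a gap above them. Review anything in between, plus cases where `Best_Hit_Bitscore` almost reaches `Pass_Bitscore`.
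4. Get a second opinion from ResFinder for all 60 genomes, including its imperfect matches.
5. Enter 1 when both programs support an intact gene. Where they differ, align the region to the reference yourself. Adjacent mobility genes or GC content unlike the genome's strengthen the case that it was acquired.
6. Set the matrix beside your disk results, remembering that genes and phenotypes can disagree. Follow up unexplained resistance in the annotation and accessory genome, keeping candidates in a separate table. Analyze point mutations, such as those in gyrA, separately.

Define 0 as "not detected" and publish your versions and thresholds. The suggested filter has not been validated, and there is little evidence on how often RGI misses genes, so include a known variant carrier as a control if you can.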